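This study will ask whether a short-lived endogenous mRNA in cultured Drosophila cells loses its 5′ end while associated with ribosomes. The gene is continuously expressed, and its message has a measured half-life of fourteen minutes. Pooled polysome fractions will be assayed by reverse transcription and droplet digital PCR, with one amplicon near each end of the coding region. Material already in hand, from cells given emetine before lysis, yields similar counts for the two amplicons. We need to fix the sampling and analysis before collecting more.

Similar counts do not exclude decay on ribosomes. Every intact molecule contributes to both assays, and ongoing transcription keeps those molecules so plentiful that a small excess of 3′ ends is lost in measurement error. Our central measure will therefore be to stop synthesis for one half-life before arresting ribosomes, letting existing messages enter decay without replacement.

1. Cultures will receive actinomycin D at 5 µg/mL for fourteen minutes. The intact fraction remaining is approximately 2^(−t/14), with t in minutes, so this interval sacrifices about half. Parallel cultures will receive a seven-minute treatment or none.
2. Emetine will then be added to 100 µg/mL, without a medium change, and cells will be collected ten minutes later.
3. We will lyse the cells in hypotonic buffer containing 0.2% Triton X-100 and separate cleared extracts on 15–40% sucrose. Any shutoff condition that alters the polysome absorbance profile will be excluded.
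4. RNA from pooled polysome fractions will be reverse transcribed with random primers. An intact synthetic transcript will be used to correct for unequal detection of the two regions.
5. From the corrected counts, we will estimate the ratio of fragments to intact RNA as (3′ copies − 5′ copies)/(5′ copies). We will select the condition with the highest ratio and adequate counts, then repeat it in independent cultures.
6. In a further sample, harringtonine at 2 µg/mL for five minutes will replace emetine. We will assay light fractions as well, since a shift into them would indicate that sedimentation depends on translation.

A reproducible 3′ excess in polysomes will be taken as support for 5′ to 3′ decay on ribosomes. The enrichment rests on limited, qualitative Northern evidence, and PCR does not show fragment length, so we will confirm shortened species on a blot. The ratios will not be used to estimate decay rates or fragment levels in untreated cells.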